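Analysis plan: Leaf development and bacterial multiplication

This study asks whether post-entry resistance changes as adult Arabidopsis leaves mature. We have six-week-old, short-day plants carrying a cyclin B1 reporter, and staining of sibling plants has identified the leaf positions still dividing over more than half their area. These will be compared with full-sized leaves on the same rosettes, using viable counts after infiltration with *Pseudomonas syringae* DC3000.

The conventional analysis compares wild-type counts alone, but these can be equal despite a real resistance difference. The probable cause is suppression of salicylic acid defenses by bacterial coronatine. Our primary comparison will therefore use an existing coronatine-deficient strain, with its parent tested concurrently.

Each inoculum will be OD600 0.0002 in 10 mM MgCl₂, and day-zero plating will verify comparable delivery. Each of three independent experiments will supply eight samples per age and strain at 48 hours, pooling four discs from separate leaves per sample. A pilot will guide any change in replication.

We will model log₁₀ CFU/cm² using age, strain and their interaction, accounting for experiment and shared plants. Each strain's young-minus-mature contrast will be reported with a 95% confidence interval.

A positive mutant contrast and a near-zero parental contrast, supported by the interaction, will indicate additional resistance in mature leaves that wild type masks. Because evidence from other groups is inconsistent, we will treat masking as a hypothesis to check. Equal parental counts alone will never be reported as equal resistance.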